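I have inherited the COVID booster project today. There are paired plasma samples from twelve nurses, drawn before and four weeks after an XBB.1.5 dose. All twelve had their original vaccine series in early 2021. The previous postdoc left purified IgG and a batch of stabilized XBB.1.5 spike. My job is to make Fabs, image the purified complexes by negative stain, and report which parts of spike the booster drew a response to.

I should map both bleeds on ancestral spike as well as XBB.1.5, adding an earlier Omicron spike if their infection histories warrant it. The booster can activate memory cells from 2021 through avidity, yet their antibodies, once cut to Fabs, may fall off XBB.1.5 during purification. Adding more Fab would not stop that.

Each spike needs its own tube because I cannot distinguish variants in stain. I will use about 500 µg of digest per 10 µg of spike, incubate for 16–20 hours at room temperature, and keep the delay from column to grid short and constant.

The pre-booster map on ancestral spike is indispensable, since these nurses will already have antibodies to it. I will compare dates within each spike, then pool the sites that are new or more occupied on any of them.

Support for this approach is slim and comes from influenza, so I will test any site seen only on an older spike by competition with the paired plasma. Sites I never see will be recorded as undetected.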